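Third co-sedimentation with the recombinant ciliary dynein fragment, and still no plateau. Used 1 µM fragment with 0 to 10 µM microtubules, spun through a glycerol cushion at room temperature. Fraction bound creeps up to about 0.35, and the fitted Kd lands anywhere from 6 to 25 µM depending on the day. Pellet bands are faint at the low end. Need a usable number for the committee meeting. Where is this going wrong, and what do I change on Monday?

Most likely the binding is simply weak and my titration stops too early. A bound fraction of 0.35 at 10 µM implies a Kd near 18 µM if all the fragment is active. Without a plateau, the fit trades Kd against maximum binding, hence the scatter.

On Monday I'll make these changes:

1. I'll use 0, 2.5, 5, 10, 20, 30, 45 and 60 µM microtubules, pelleted and resuspended in assay buffer with taxol, keeping the fragment at 1 µM and the salt constant.
2. I'll quantify supernatant depletion alongside pellets, using a fluorescent stain and input standards. Pre-spinning the fragment and subtracting the no-microtubule pellet will help at the low end.
3. I'll compare 20 µM with and without the cushion, since weak complexes can dissociate on the way through.
4. If binding levels off low, I'll add fresh microtubules to the unbound fraction. A similar fraction binding again means weak affinity, while much less means inactive protein and calls for gel filtration or a fresh prep.

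If it still won't bend, I'll lower the salt to about 25 mM and report that condition separately. For the committee, I'll fit three runs together and give a confidence interval. Until then, the defensible statement is "apparent Kd above 10 µM, saturation not reached, roughly 20 µM assuming full activity."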